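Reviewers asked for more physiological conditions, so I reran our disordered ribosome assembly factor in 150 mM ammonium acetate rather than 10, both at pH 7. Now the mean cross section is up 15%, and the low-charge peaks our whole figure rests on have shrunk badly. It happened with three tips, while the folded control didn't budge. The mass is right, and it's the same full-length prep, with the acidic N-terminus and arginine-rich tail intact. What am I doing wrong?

Probably nothing. At 10 mM, the acidic N-terminus can fold back onto the arginine-rich tail, and 150 mM screens that attraction, letting the chain open. Ammonium acetate screens despite being volatile, and open chains take more charge, so your low-charge peaks shrink. Three tips and an unchanged control support a real effect.

Run 10, 25, 50, 100 and 150 mM with identical settings, then dilute the high-salt sample back to check reversibility. Compare cross sections at matched charge states as well as the mean, weighted by intensity across all charge states. Since electrospray can influence disordered proteins differently from folded ones, confirm the expansion by SAXS, diffusion NMR or FRET. A tail deletion should weaken the salt dependence if this explanation is right.

I'd show the reviewers both conditions and revise the figure to present the compact state as salt-sensitive, enriched at 10 mM and less populated at physiological ionic strength.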